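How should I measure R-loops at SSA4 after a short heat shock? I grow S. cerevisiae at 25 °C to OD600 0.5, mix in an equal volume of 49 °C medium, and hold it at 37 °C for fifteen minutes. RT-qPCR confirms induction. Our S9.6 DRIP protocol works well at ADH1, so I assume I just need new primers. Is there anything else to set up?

Yes, set up R-ChIP, which catches RNase H1 on hybrids in fixed cells. DRIP may leave SSA4 blank even with a good ADH1 signal. The suspected cause is that rapidly induced hybrids dissociate while you prepare the DNA.

Use tet-off FLAG-tagged RNase H1 and an empty-vector strain, removing doxycycline 16 hours before harvest. Include shifted and unshifted cultures of both.

Most importantly, fix before you pellet. Give 20 OD units ten minutes at their culture temperature in 1% formaldehyde with 100 mM potassium phosphate, pH 7.5, then quench with 0.27 M glycine.

Bead-beat, sonicate, clear and set aside 2% as input. Bind the rest to 25 µL anti-FLAG agarose overnight at 4 °C. Wash, elute in 1% SDS at 65 °C, treat with proteinase K, reverse the crosslinks and purify for qPCR. Percent input is about 2 × 2^(Ct_input − Ct_IP).

You want a heat-dependent increase that clears both the shifted empty-vector sample and an intergenic site. Treat that as indirect evidence. Few data show how widely this outperforms DRIP, so try both at SSA4, and avoid normalizing to ADH1, which heat may repress.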